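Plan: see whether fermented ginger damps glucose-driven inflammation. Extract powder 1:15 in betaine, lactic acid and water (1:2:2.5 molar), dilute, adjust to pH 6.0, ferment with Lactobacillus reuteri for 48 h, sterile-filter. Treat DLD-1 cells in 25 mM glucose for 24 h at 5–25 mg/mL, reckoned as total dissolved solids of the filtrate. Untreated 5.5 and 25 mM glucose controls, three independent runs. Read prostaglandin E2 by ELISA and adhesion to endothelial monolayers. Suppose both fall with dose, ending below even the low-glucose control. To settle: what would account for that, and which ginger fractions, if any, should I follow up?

The likeliest cause is the carried-over extraction solvent, and no ginger fraction merits follow-up yet.

Betaine and lactic acid do not evaporate with the water, and fermentation should leave most of both. At 1:15, each gram of ginger brings roughly 13 g of them while yielding perhaps 0.1–0.3 g of extract, so ginger makes up only about 1–2% of the solids. Unless broth adds substantial solids, the top dose supplies roughly 75 mM betaine and 150 mM lactate. With the counterions from neutralisation, that about doubles the medium's osmolality, and even the lowest dose adds roughly a quarter.

Such loads can shrink, arrest or kill cells, lowering both total prostaglandin E2 and adhesion. Falling below the low-glucose control fits this, and neither untreated control can separate it from a ginger effect.

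Repeat with ginger-free solvent fermented identically and dosed to match, an osmolality-matched control and unfermented extract. Measure viability and normalise to live cells. Preferably, remove the solvent by solid-phase extraction first. Fractionate only if ginger outperforms its blank at doses that leave cells healthy.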